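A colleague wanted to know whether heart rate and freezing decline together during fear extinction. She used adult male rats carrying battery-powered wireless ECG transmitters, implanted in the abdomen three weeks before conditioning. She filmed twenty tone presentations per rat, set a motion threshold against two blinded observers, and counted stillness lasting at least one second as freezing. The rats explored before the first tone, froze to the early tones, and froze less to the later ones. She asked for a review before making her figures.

Her scoring is appropriate. Wireless equipment undermines freezing measurements when it weighs down the head enough that an animal rests the device against the floor or wall. A motionless animal in that position might be freezing or might be taking the load off its neck, and neither software nor a human can reliably tell. Under those circumstances, matching the observers would prove little, and the hardware would need a pilot of its own.

These transmitters are in the abdomen. The rats carry nothing on their heads, so they have no device to prop up. They also had time to recover from surgery, and their exploration at baseline followed by stillness during early tones is the expected pattern for conditioned freezing.

She should keep the calibrated threshold and the one-second minimum fixed across animals. For each tone, she should divide seconds frozen by tone duration and multiply by 100, then plot that percentage alongside heart rate from the same window, with pre-tone values for reference. Both measures can come from these rats, and the figures can go ahead.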